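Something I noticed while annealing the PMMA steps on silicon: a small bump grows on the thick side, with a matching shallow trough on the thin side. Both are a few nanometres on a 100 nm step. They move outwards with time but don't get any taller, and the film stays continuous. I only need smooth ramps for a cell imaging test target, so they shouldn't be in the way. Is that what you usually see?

Yes, that's the normal shape of a levelling step, and nothing is wrong. Surface tension drives polymer from the thick side to the thin side, and because the flow depends on gradients in curvature, the profile overshoots slightly at each end. The shape then simply stretches sideways, so the bump and trough move outwards at constant height, just as you see. A few nanometres on a 100 nm step is the expected size, and it shouldn't matter for ordinary cell imaging.

For making the targets, I'd do the following:

1. Set the ramp width using both time and temperature. Width grows as the fourth root of time, so doubling it takes about 16 times as long. If that gets tedious, go 10 to 20 °C hotter, which lowers the viscosity considerably. Around 150 to 180 °C is a usual range for PMMA, ideally under vacuum or nitrogen.

2. For much wider ramps, use a lower molecular weight or a thicker underlying film, since both speed up the flow. The ramp needs to span several times your optical resolution to look like a slope.

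3. Cool the sample on a metal block when it reaches the width you want. The profile freezes below the glass transition and will stay put at room temperature or 37 °C.

4. Record one AFM or profilometer trace across each finished ramp, including the flat film on both sides. Take your reference heights beyond the bump and trough, since a sensitive interference method can pick them up. Longer annealing will only spread them out.

If the target will sit in medium, soak a spare overnight first, because PMMA takes up a little water and can lift from silicon. Avoid acetone and alcohol rinses, which can dissolve or craze the film.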